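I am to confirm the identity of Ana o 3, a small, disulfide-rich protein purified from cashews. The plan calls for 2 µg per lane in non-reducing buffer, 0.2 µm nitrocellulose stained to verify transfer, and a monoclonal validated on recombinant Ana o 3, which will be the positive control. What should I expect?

Small proteins can pass through membranes, but the fine pores and transfer stain cover that. What bothers me is that the detector was qualified on one version of the target and will judge another. Anything that recognises a single local feature can report a variant as missing. Plant cells fed a phenolic compound can attach sugars to it, and an assay for the original then overlooks a large stored pool.

So I expect a recombinant band, but can't promise a cashew band, and a blank might make me reject good protein. This happens with peanut: monoclonal 1C4 detects non-reduced recombinant Ara h 2, yet can miss the natural protein from roasted peanuts unless it is reduced. Nobody knows why.

For my antibody that is only a suspicion, and some antibodies need disulfides intact. I'll split both proteins between buffers giving 75 mM DTT or none, heat at 95 °C for 10 minutes, and run the sets apart, with a duplicate gel for Coomassie. Then I'll adopt whichever condition detects the cashew protein.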